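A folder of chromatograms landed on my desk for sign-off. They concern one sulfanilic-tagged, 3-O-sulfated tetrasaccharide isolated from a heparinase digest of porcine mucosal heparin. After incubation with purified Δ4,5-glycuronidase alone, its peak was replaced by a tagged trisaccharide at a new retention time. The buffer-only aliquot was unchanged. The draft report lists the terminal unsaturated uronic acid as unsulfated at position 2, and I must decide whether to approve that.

I would hesitate if the report argued from a surviving peak. These tetrasaccharides often escape glycuronidase whether or not they have a terminal 2-O-sulfate, so a survivor needs testing with Δ4,5 2-O-sulfatase and a look at its untagged spectrum. This compound was cleaved, however. A 2-O-sulfate would have blocked the reaction, so the ordinary reading of a free 2-OH is sound.

My review can therefore be routine. I will verify that the mass difference matches removal of one unsulfated, unsaturated uronic acid, allowing for charge and adducts. I will also check that the product's gain at 265 nm roughly accounts for the parent's loss. The new retention time already excludes fragmentation in the ion source, and the stable control ties the change to the enzyme.

Provided that arithmetic holds, I will approve the assignment without requesting another digestion. Cleavage also hints that the neighboring glucosamine is 6-O-sulfated, since the enzyme prefers that, but I will keep the signed conclusion to the terminal 2-position.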